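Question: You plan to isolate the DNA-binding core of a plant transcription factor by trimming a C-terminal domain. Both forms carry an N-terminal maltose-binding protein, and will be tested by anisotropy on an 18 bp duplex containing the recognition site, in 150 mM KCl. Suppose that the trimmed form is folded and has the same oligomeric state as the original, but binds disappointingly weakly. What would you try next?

Model answer: Structural collapse is the obvious suspect, but the trimmed protein folds and assembles normally. What remains untested is that both measurements come from molecules carrying a large foreign attachment. Such a passenger can block contacts or supply new ones, and needn't affect all carriers equally. For example, a capture tag built into an RNA-binding probe can increase stray capture until the true target is hidden, probably through weak binding by the tag or linker.

Here I would suspect blocking. Maltose-binding protein may shield a DNA-binding surface in the core, with the C-terminal domain compensating in the original. Trimming would expose that handicap, and I would abandon a good core in the belief that the domain was required. This is only a suspicion for this factor, but using the same fusion partner on both does not exclude it.

I would therefore cleave the partner from both proteins and purify away the partner, protease and uncut fusion. If cleavage were impractical, I would move it to their C-termini. I would then titrate against site-containing duplexes of about 20, 40 and 60 bp, because length can independently reverse such comparisons. If the tag is responsible, the gap between the forms should narrow without it. I would call the domain required only if binding were lost in every arrangement and at every length.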